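When is a control already treated? I've been reading that selective doses of a sphingosine kinase 1 inhibitor can seem ineffective in cells grown with serum. Serum carries the lipid that this enzyme makes, so possibly the cells never go without it.

Then there are rhinoceros stem cells that become germ-cell precursors best when the growth factor BMP4 is omitted from stage two, perhaps because stage one provided plenty. Both suggest a supply that nobody was counting.

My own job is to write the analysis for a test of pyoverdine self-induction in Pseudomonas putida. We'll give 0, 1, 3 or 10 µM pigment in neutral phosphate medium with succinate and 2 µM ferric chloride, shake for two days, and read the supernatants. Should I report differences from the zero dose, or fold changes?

Either calculation leans on a reference that can supply itself, which would bury stimulation. My counterpart of the serum or the first stage is the iron-limited culture, busily secreting pyoverdine. Because added pigment also delivers iron, both calculations would suggest inhibition.

I can't omit this source from the recipe, so I must repress it. Unlike ferric chloride, fresh 2 µM ferrous sulfate can keep synthesis negligible for two days without a chelator. I'll request a ferrous series, with newly dissolved iron added after the pyoverdine, and check that its controls grow but stay pale. Then I'll subtract each dose and report differences within each salt, since dividing by a nearly zero baseline would be unstable.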